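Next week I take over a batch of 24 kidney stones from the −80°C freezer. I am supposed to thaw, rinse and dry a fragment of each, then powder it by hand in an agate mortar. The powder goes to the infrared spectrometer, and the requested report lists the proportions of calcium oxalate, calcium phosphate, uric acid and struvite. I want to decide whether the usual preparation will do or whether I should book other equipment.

Frozen stones and a mortar do ring a bell. When thawed kidney stones are being cultured, a brief hand grind misses about a quarter of those that grow organisms after bead beating. If I were looking for bacteria or yeast, I would give each fragment 15 seconds with metal beads in sterile buffer, and I would distrust an empty plate from a quick grind.

But this powder is going to a spectrometer, and the report is about minerals. Their infrared absorption does not depend on whether any organism survives or reaches an agar plate. Even the struvite figure comes from the mineral's own spectrum, despite its association with infection. There is no culture result here to be falsely negative.

What I need is a dry, fine, evenly mixed powder that represents the fragment, with the mortar cleaned between specimens. Ordinary hand grinding provides that, while beating in glycerol buffer would leave me with a wet slurry to clean up. I will use the agate mortar as planned and book only the spectrometer.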